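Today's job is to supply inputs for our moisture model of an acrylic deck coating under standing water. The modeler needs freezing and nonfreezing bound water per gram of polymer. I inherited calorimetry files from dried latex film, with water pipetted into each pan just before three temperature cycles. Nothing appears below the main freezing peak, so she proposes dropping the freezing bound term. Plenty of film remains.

I cannot give her that zero yet. Water added just before scanning has probably barely penetrated, and cycling does not make up the time. That preparation can erase the cold peak and miss up to half the bound water. I will weigh fresh dry pieces, keep them under excess deionized water for a week, and only then seal and scan them, looking between −40 and −50 °C on cooling. If that region stays flat, I will soak longer before she removes the term. Both model inputs will come from the soaked pieces.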